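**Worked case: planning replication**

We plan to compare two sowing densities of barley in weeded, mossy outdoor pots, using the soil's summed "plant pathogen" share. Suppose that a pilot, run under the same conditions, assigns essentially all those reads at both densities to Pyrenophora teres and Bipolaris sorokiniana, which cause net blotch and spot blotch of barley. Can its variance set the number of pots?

The calculation rests on a sum standing in for one crop's enemies. If unrelated contributors swell that sum, we size the experiment for the wrong response. In outdoor pots, one probable moss parasite can dominate an effect regardless of weeding or its absence from unplanted controls, which is why hosts are normally checked and models refitted.

Here the species list has already answered the question. Both fungi attack barley, and together they account for the guild. Neither nearby moss nor their dominance is grounds for excluding them. Use the pilot's between-pot variance, choose the smallest difference worth detecting, and run an ordinary power calculation on the summed share.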